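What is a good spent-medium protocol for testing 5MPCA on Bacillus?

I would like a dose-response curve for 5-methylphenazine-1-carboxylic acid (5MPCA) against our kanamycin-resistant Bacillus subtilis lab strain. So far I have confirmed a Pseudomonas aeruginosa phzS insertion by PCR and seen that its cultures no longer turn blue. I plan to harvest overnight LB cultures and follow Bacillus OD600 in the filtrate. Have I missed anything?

Top answer: Losing the blue color suggests pyocyanin is gone, but does not show that 5MPCA replaced it. Such mutants can yield almost none, for reasons still unsettled, so your curve could measure something else.

1. Switch to E. coli K-12 carrying constitutively expressed phzA-G, phzM and phzS with a frameshift at nucleotide 998. Use a low- to medium-copy kanamycin vector, since your target tolerates that drug.
2. Grow it with shaking overnight at 30 °C in LB plus kanamycin, which keeps yield up. Grow empty-vector, phzA-G-only and full-pathway controls alongside.
3. Clear the cultures for five minutes at 7,000 × g, then use a 0.22 µm filter.
4. Confirm the positive ion at m/z 239.0815 by LC-MS. Include your Pseudomonas sample, as not every lab sees the same outcome.
5. Bring all filtrates to 5 mM dithiothreitol right before the assay to strengthen inhibition. Titrate the reductant separately against Bacillus.
6. Compare well-aerated twofold dilutions, expecting activity mainly at half strength or above.

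Label the curve as filtrate containing 5MPCA and its spontaneous red derivatives.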